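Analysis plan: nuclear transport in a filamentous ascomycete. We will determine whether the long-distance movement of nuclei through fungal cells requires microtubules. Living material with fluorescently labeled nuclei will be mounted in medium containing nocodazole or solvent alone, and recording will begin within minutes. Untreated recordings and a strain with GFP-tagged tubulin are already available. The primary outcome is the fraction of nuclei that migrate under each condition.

The dose will be fixed by imaging tubulin before any movement is scored. The customary yeast dose, about 50 µM, may leave bundles that still carry nuclei, falsely suggesting microtubule independence. In Podospora anserina, bundles can withstand 175 µM, and immediate clearance takes about 350 µM. Evidence is limited and laboratories disagree, so we will check our own material as follows.

1. Dissolve nocodazole at 10 mg/mL (33 mM) in DMSO. Adding 10.5 µL per mL of final medium gives 350 µM. Dilute immediately before use and inspect for crystals.
2. Mount the tubulin reporter at 30, 45, 90, 175 and 350 µM, keeping the experimental cell type, mounting method and delay.
3. Adopt the lowest concentration that clears bundles, and match its DMSO in controls.
4. Score the migrating fraction, leading-edge speed and maximum nuclear length over entire recordings, since untreated nuclei pause at septa.

Continued movement will count as inconclusive unless microtubule loss is confirmed, preferably in the same cell. If nuclei stop, we will test recovery after washout to assess toxicity.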